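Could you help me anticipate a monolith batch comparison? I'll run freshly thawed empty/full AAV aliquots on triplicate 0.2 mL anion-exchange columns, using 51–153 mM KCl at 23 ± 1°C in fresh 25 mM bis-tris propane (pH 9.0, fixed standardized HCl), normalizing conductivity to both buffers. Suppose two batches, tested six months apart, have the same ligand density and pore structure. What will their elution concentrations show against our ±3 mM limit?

Let's start with what a salt-gradient comparison relies on. It works for well-behaved proteins because their charge stays the same between runs, leaving the column as the variable. AAV capsids can deamidate, particularly when held warm at alkaline pH, and would then elute later. But we are thawing fresh aliquots and exposing them only briefly, so with the same stock stored at −80°C, six months should add little.

Next we need reproducible pH, because capsid retention is sensitive to it. Fresh buffer limits carbon dioxide uptake, and a fixed amount of standardized HCl avoids meter drift. A degree of temperature change moves the pH by roughly 0.02 units, which is unlikely to use up a 3 mM allowance. Normalizing conductivity to both buffers cancels detector gain and offset, and we would need a residual error of about 3% of the 102 mM span to reach the limit.

With the same ligand density and pore structure, we should therefore see matching elution concentrations for each capsid peak, differing by roughly 1–2 mM or less. Both batches should sit within ±3 mM, with empties eluting before fulls as usual.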